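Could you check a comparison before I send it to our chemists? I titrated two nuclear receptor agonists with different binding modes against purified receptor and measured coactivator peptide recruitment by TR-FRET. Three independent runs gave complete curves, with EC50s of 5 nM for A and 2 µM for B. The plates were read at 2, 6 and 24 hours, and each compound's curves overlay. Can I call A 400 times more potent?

Your curves are unchanged from 2 to 24 hours, in an assay that reports the amount of complex present, so the measurement has reached equilibrium. Readout time distorts potency comparisons when a signal accumulates, as secreted reporters do, and a slower agonist is still gaining on a faster one. That is not happening here. Divide as usual: 2,000 nM / 5 nM = 400. Calculate a confidence interval from the three runs' log ratios, convert it back, and report A as 400-fold more potent for coactivator recruitment.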